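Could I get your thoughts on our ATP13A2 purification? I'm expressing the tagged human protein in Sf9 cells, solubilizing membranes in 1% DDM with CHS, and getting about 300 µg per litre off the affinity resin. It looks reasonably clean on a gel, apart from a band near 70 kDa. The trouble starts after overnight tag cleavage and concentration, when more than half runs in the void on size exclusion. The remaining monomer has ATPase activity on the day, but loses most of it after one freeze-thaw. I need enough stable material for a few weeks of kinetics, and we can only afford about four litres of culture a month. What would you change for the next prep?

I'd skip overnight cleavage and run size exclusion the same day, since prolonged detergent exposure and concentration are probably driving aggregation. Tagged protein is usually fine for kinetics. If the tag interferes, cleave on resin for two to three hours at 4 °C.

After solubilization, exchange into 0.01% LMNG with 0.001% CHS, 10% glycerol and 1 mM DTT. Stay below about 1 mg/mL, mixing between short concentrator spins.

The 70 kDa band could be Hsp70, itself an ATPase, so wash the resin with 5 mM MgATP and confirm that your activity is spermine-stimulated.

Flash-freeze single-use aliquots in 20% glycerol and store at −80 °C. Trial this on one litre, comparing thawed activity with and without added phosphatidylcholine and phosphatidic acid. If neither survives, freeze membranes and purify small batches as needed.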